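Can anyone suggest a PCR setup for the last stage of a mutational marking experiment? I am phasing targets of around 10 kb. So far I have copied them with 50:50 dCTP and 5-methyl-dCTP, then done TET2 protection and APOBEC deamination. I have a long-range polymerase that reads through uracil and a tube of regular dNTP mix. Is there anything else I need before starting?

Yes, get the 5-methyl-dCTP back out of the freezer. It looks as though its job ended once the pattern was made, but it can also decide whether this PCR works. With regular mix alone, you may see little or nothing at 10 kb.

Make your own mix, with final concentrations of 200 µM each for dATP, dGTP and dTTP and 100 µM each for dCTP and 5-methyl-dCTP. Check that your enzyme can incorporate the latter. Start with about 2 mM magnesium, 0.3 µM of each primer, and extensions of 10–15 minutes at 65–68 °C.

You won't erase or add marks. Converted positions are copied as T, while the retained positions receive C or methyl-C, which pair identically.

Nobody has pinned down why it helps, how large the gain is, or how well it transfers between polymerases. Run your regular mix next to it, pull samples between 15 and 30 cycles, and let the gel decide. If you need to optimize, try other ratios before trying cooler extension.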